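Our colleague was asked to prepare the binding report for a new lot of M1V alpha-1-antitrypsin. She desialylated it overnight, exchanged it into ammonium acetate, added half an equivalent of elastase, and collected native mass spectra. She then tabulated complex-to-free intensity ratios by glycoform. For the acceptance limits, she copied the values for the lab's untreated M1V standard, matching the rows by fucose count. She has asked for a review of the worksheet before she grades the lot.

The acceptance limits need replacing, because they could fail a sound lot. Matching by fucose count assumes that an attached fucose keeps its function. In M1V, the advantage in forming elastase complexes is lost on desialylation. The likely explanation, inferred from simulations, is that core fucose repositions arms whose tips reach the reactive center loop. The copied limits thus demand an advantage that her sample cannot show.

She should digest the standard too, and assign a single expected ratio to matching mono- and non-fucosylated forms. Separate limits remain appropriate for sialylated M1V.

To support the revision, she should assay treated and untreated aliquots at one elastase dose in at least three independent experiments. For each resolved pair separated by 146 Da, she should calculate F, the complex-to-free ratio with fucose divided by that without. Sharing a limit is justified if F, including its uncertainty, is within assay tolerance of one. A higher value after digestion calls for a search for remaining sialic acid and adducts.

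The worksheet should also state that this finding cannot be extended to other inhibitors or variants without testing.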